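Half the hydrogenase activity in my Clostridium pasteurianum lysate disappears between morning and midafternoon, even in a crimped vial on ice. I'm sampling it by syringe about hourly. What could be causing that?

Oxygen introduced during sampling is the likeliest cause. The FeFe hydrogenases of C. pasteurianum are irreversibly damaged by traces of it, and air gets in through the needle's dead space and a repeatedly pierced septum. Chilling the vial and withdrawing liquid also lower the pressure, drawing more in.

Split the fresh lysate into single-use glass vials with thick butyl stoppers, under slight positive pressure of oxygen-free gas. Include 2 mM freshly made dithionite in 50 to 100 mM Tris at pH 8, and rinse a gastight syringe with that buffer just before use. Dithionite reduces assay dyes, so run a blank without hydrogen if you measure uptake.

To confirm it, sample one vial hourly and leave an identical one untouched until midafternoon. If only the sampled vial loses activity, you have your answer. Use fresh assay reagents at both times, because an aging dithionite stock can mimic enzyme loss.

If both decline, check the lysate's pH, since residual fermentation can acidify it and hasten dithionite breakdown. Washing the cells and using stronger buffer should fix that. If the pH holds, try an EDTA-free protease inhibitor cocktail. For longer storage, freeze anaerobic aliquots in liquid nitrogen straight after preparation and thaw each once under inert gas.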